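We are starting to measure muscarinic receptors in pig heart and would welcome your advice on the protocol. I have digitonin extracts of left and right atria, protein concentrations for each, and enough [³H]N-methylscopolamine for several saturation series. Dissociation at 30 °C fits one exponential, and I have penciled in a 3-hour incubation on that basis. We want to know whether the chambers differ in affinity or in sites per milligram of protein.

Find out where binding finally settles before you fix the incubation. Solubilized receptors can bind more at first than they retain at equilibrium, apparently because sites slowly lose affinity. A simple dissociation curve does not exclude this, and stopping early would inflate affinity, site number, or both.

Digitonin-solubilized M2 from Sf9 cells peaks around 20 minutes at 30 °C, holds steady from 9 to 21 hours, and needs about 15 hours. Your tissue may differ, so test extracts from both chambers.

1. Measure total and nonspecific binding at concentrations under, close to, and over Kd. Collect several points within the first hour, followed by points at 3, 6, 9, 15, and 21 hours. Keep going even if the signal soon looks flat.

2. If specific binding rises and falls, fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t). Here P is the final level, A is the amplitude of the decline, and k_fast and k_slow govern the rise and fall. Do not force P to zero. A reading after the peak is too high by a fraction of roughly (A/P)·exp(−k_slow·t).

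3. Judge any decline by its ending. A lasting, nonzero level favors redistribution, and continued loss suggests inactivation. Atrial extracts do deteriorate, so expect to lose about a fifth of binding over 30 hours at 30 °C, and to lose it faster at 37 °C.

4. Select a time inside the observed plateau for every concentration and both chambers. If none exists, you cannot yet claim equilibrium values.

5. Measure separate saturation curves at that time and confirm that the time-course endpoints match them. Loss of an unstable subset can mimic redistribution, so if in doubt, check whether saturating radioligand added late restores binding.

Then compare the chambers, expressing capacity as N-methylscopolamine sites per milligram, because another radioligand may label a different number. Repeat the timing checks if you introduce an allosteric modulator.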